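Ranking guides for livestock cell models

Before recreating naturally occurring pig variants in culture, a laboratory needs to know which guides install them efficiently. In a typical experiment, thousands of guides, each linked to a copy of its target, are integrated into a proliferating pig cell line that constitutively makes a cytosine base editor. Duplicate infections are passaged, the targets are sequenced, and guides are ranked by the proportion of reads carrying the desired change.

Center collection on days 10–17 after infection. Waiting longer can backfire: permanent edits still become rarer if poorly editing cells outgrow the rest. From about three weeks, signal and reproducibility may both deteriorate despite ample coverage.

Because this timing derives from one human line, verify it by sampling from day 3 through day 27. Retain successive harvests that show near-maximal editing and agree across days and duplicates, including late ones only if they remain stable. For each guide and position within a duplicate, pool the retained harvests as summed edited reads / summed total reads.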